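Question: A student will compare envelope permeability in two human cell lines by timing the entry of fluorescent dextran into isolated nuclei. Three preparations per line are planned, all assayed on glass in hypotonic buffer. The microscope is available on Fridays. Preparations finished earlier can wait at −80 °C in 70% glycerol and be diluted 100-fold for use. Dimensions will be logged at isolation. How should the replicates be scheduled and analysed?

Model answer: The timetable allows some samples a holding step that others skip, and records their geometry before that step. A pause is neutral only if the material comes out as it went in. Otherwise the calendar becomes an experimental variable, and the early records describe objects that have since changed.

Converting a filling rate to permeability requires the ratio of volume to surface area. Nuclei held under these conditions can remain about a quarter smaller in width and a third smaller in height after dilution, an effect that is still unexplained. At equal permeability, smaller nuclei fill faster. Using the logged dimensions would therefore overestimate their permeability, and whichever line was frozen more often could seem leakier.

All six preparations should have one storage history. The student should either isolate both lines on each of three Fridays, or freeze every preparation for the same period and assay the lines in pairs, at a fixed delay after thawing. In either case, each nucleus's width and height should be measured during the assay and used in its own calculation. If stocks are frozen, one preparation should also be split, with at least 20 nuclei examined fresh and 20 thawed, before the values are taken to represent fresh nuclei.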